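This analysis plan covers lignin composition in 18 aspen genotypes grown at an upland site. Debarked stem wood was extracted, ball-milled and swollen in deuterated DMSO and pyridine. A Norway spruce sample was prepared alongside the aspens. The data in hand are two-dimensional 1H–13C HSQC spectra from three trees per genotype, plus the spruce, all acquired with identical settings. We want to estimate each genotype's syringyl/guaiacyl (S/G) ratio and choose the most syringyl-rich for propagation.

We will use ordinary contour integration. Hardwood S/G can come out at about half its value when a softwood template is subtracted from a one-dimensional solid-state carbon spectrum, probably because the softwood's 153 ppm shoulder takes real S signal with it. Such spectra call for constrained peak fitting, although labs report mixed results and an independent check is wise. Our spectra, however, are HSQC, in which the S and G signals are already separate. Nothing has to be subtracted, so that loss cannot occur.

1. Process every spectrum with the same window functions, then correct the phase and baseline. Reference the shifts to the residual DMSO signal.

2. Integrate the S2/6 correlation near 104 ppm in carbon and 6.7 ppm in proton. Add the oxidized S2/6 correlation near 106 and 7.2 ppm where it appears.

3. Integrate the G2 correlation near 111 and 7.0 ppm. Leave out G5 and G6, which are more prone to overlap. Keep the same integration boundaries for every tree.

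4. Calculate S/G = [V(S2/6) / 2] / V(G2), where V is the integrated volume. The S volume is halved because it represents two carbon–hydrogen pairs per ring, whereas G2 represents one.

5. Use the spruce only to confirm where G2 falls and that the S region is essentially empty in a G lignin.

6. Report the mean and standard deviation of the three trees in each genotype. Compare genotypes by analysis of variance, treating the tree as the replicate.

7. Examine the contours of the highest and lowest samples for noise ridges or intruding signals. Reintegrate with slightly wider and narrower boundaries to see whether the leading genotypes change.

The report will describe the ratios as semi-quantitative, because HSQC volumes also depend on relaxation and coupling constants. Genotypes that remain near the top under these checks will go forward for propagation.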